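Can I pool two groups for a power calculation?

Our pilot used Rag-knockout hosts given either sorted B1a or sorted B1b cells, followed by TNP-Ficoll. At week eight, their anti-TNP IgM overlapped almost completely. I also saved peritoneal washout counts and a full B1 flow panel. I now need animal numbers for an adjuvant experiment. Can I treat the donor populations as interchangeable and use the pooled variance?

Overlapping titers can arise when a B1a graft turns partly B1b, through CD5 loss or contaminant outgrowth. Your groups might therefore share the responding population, and normalizing to all B cells would not reveal it.

Before pooling, gate B1 cells independently of CD5, then separate positives from negatives. Convert both to absolute numbers per mouse: live washout count × proportion of live events. Examine anti-TNP IgM against each, using scatterplots and within-group Spearman correlations. If only B1b numbers track IgM, plan around B1b recipients and their variance. Not every lab finds this, so let your files decide.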